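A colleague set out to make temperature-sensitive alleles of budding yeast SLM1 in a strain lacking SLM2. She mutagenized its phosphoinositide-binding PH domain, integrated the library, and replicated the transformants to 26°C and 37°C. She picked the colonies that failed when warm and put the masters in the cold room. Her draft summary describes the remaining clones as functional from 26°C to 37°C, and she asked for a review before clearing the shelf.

Pairing one cool plate with one hot plate is the standard screen, but it assumes that defects only deepen as temperature climbs. Heat also changes the cell, including raising PI(4,5)P2, and this may compensate for a weakened lipid pocket. A PH domain mutant can thus fail at 35°C although it grows at both 26°C and 37°C. Her screen would call it normal.

Above all, she should save the masters and screen them again. Testing more temperatures on her existing picks cannot reveal what she passed over. Fresh replicas should go to 26, 35, and 37°C for two days, and she should collect every colony that grows on the first and fails on either of the others.

Next, she should check the incubators with a reliable thermometer and spot old and new picks alongside wild type at 26, 30, 35, and 37°C. A strain that improves at the top temperature deserves a repeat and should not be written off as a plating error. Each allele should then be used at whichever temperature impairs it most.

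The summary should give growth at each temperature tested. Until the new plates are read, the unpicked clones should be described as growing at 26°C and 37°C, with their behavior in between unknown.

If she later expresses the PH domain alone or changes the copy number, she needs a new temperature series. If integration yields no usable alleles, shuffling a centromeric plasmid library is worth trying, because dosage may affect what survives.

For any reproducible recovery, she can raise PI(4,5)P2 by overexpressing Mss4 at the restrictive temperature, with empty vector for comparison. Improved growth would favor the lipid explanation without settling it.

Known cases are few and come from a different protein, so Slm1 may show none. Rescreening plates she already has is a cheap way to find out.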